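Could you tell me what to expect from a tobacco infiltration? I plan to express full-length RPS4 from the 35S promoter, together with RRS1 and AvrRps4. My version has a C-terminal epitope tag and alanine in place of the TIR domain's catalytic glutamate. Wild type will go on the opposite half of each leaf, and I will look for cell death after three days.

Expect the wild-type patch to die and the mutant patch to survive.

Testing a mutant at high abundance does invite caution, because many feeble molecules can together deliver a full response. That may be why some RPS4 TIR substitutions still kill in the overexpressed pair, yet fail when the TIR fragment is expressed alone. Different signalling by the intact complex is another possibility.

Either explanation needs a domain that can still signal. Yours lacks the glutamate required to cleave NAD+, the reaction on which this death response depends. Making more of an inactive enzyme won't restore it.

Go ahead with the full-length assay. Match the bacterial densities, take your routine immunoblot samples before the wild-type tissue collapses, and score on day three. Living tissue with normal protein accumulation can be read straightforwardly as lost signalling.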